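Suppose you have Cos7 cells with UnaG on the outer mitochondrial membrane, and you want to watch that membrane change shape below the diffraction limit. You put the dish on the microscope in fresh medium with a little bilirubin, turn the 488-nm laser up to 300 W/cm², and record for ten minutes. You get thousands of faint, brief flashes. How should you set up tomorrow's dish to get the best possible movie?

Take the oxygen out. That sounds wrong, since cells breathe and UnaG blinks through photo-oxidation. But in air, molecules go dark about five times sooner, many escape detection, and prolonged light this strong stops cellular movement. So keep bilirubin at 0.3–1 µM, and add 560 µg/mL glucose oxidase and 400 µg/mL catalase in well-buffered medium with 2% glucose. Blinking carries on, each flash delivers more photons, and you can expect Cos7 cells to live for hours afterwards. Survival doesn't prove normal physiology, so compare their movement with that of unilluminated neighbors.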